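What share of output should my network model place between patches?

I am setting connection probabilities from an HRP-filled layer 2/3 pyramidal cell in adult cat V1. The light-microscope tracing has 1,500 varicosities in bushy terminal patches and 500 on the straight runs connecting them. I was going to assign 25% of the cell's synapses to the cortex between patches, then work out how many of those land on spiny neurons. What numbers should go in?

Use about 15%. Your 25% treats every varicosity as a synapse, which is nearly true in patches. On the connecting runs, almost half contain mitochondria but no vesicles and make no synapse.

Convert each compartment before taking shares, using synapses = varicosities × synaptic fraction. The patches give 1,500 × 1 = 1,500, and the runs give 500 × 0.55 = 275. The share between patches is therefore 275/1,775. Your total falls by only about a tenth, but the raw count would have inflated the pathway you care about 1.8-fold.

Roughly four-fifths of targets are spiny neurons, so give them about 220 of the 275 contacts. Do not reduce the synaptic weights as well. Postsynaptic densities appear similar in size in both places, and physiological strength remains an open question.

Rerun the model with fractions of 0.4 and 0.7, which give 200 to 350 contacts, or about 12% to 19% of output. The factor is thinly supported and probably depends on how small a varicosity you counted. If your conclusions change across that range, calibrate it by serial electron microscopy.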